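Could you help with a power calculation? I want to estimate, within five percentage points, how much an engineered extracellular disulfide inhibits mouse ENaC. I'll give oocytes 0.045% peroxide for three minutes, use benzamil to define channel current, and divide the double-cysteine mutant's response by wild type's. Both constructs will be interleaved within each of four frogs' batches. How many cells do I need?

Most people would worry about differences between frogs, but your interleaving handles those. I'd look instead at the assumption that whatever your control doesn't share comes from one reaction. When a reagent suppresses the outcome by two routes, that assumption creates a bias no sample size removes. Platelet researchers meet it with GsMTx-4, which blocks force-sensitive channels but also a clot-promoting ATP receptor, so a simple solvent control flatters the channels' role.

Your second route runs through the individual cysteines, both missing from wild type. You could end up with a narrow interval around too much inhibition.

Peroxide can substantially inhibit ENaC through just one unpaired engineered cysteine, and DTT won't reverse it. The resulting bias can be around fifteen points, three times your margin, though the evidence comes from only one pair.

Run a pilot with wild type, both singles and the double. Alongside peroxide, test separate cells with 1 µM copper sulfate for about 40 seconds, which can link without inhibiting controls. Check that the change is unique to the double, persists through washing and reverses after a minute in 10 mM DTT. Call it a link, since copper may itself bridge the thiols. Then calculate your cell numbers from the variability under the reagent that affects the controls least.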